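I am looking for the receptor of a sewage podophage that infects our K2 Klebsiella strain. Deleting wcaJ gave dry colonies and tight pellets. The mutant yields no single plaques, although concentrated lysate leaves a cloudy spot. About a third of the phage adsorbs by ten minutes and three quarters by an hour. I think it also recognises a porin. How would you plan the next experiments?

The slowly rising adsorption, together with that cloudy spot, makes me wonder what polysaccharide your mutant still carries. A dry ΔwcaJ colony can retain large polymer, and the haze may reflect a phage enzyme digesting it. Another equally dry mutant might hardly bind. This link is correlational and not seen everywhere, so test it before deleting porins.

1. Obtain at least one different capsule mutant, and include the parent throughout.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse.
3. Run 12% SDS-PAGE with alcian blue staining, looking especially above 250 kDa. Silver-stain LPS separately.
4. Sample equally dense cultures at 10 and 60 minutes, finishing the parent before its burst. Percent bound is 100 × (1 − free titre / matching cell-free titre).

If only polymer-bearing mutants accumulate phage, suspect residual capsule, confirm its identity with K2 antiserum, and complement the deletions. If a mutant without detectable polymer still binds, make your porin deletions in that background.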